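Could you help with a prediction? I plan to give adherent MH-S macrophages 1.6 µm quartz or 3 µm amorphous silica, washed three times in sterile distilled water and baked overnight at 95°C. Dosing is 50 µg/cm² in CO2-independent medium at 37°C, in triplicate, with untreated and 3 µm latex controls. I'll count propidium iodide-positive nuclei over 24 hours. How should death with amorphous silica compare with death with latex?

Propidium iodide reports loss of plasma membrane integrity, so it counts necrotic and late apoptotic cells whatever killed them. Macrophages readily engulf 3 µm particles. Silica surface silanols can then disrupt the phagolysosomal membrane and trigger death, and this does not require crystallinity. Latex is engulfed too, but generally leaves that membrane intact. Baking at 95°C is far too mild to remove the silanols. The dose gives roughly two million silica spheres per cm², or about 10 to 20 per cell at ordinary densities, and roughly twice as many latex beads.

Could something soluble give the same signal if the particles themselves were harmless? It would have to survive three washes, or form in the medium, and reach a lethal concentration within hours. Washing should leave little leachable material. Amorphous silica does dissolve slowly, but only up to roughly 2 mM silicic acid, which is poorly cytotoxic, and any radicals formed at the surface are too short-lived to accumulate. Endotoxin could survive the bake, but traces would mainly activate these cells. Soluble toxicity is therefore unlikely to explain substantial death, and particle-free conditioned medium should behave like untreated medium.

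The medium could also obscure the difference if a day in it killed most cells regardless of treatment. The untreated wells would reveal this, and silica injury should appear well before background death becomes large. If amorphous silica were inert, its curve would simply track the latex and untreated curves.

Amorphous silica should therefore kill substantially more cells than latex. Positive nuclei should begin accumulating within several hours and probably include most particle-laden cells by 24 hours, while latex stays near the untreated level. The response may approach that to quartz, although their exact ranking depends on surface area and preparation.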